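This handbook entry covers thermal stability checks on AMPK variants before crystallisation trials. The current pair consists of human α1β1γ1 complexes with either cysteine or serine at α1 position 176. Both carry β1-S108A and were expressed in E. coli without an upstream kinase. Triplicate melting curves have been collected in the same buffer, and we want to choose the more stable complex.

A hasty comparison can blame folding for a phosphorylation difference, because bacterial wild-type autophosphorylates β1-Ser108 while C176S apparently does not. Here both complexes carry S108A, so that difference cannot arise and the routine analysis applies.

1. Fit every curve identically, because changing the fitting method can shift the apparent melting temperature.
2. Compare the mean temperatures against replicate scatter, since small differences may be noise.
3. Choose the reproducibly more stable complex, or either if they agree. Neither needs treatment to match Ser108 phosphorylation, because both lack the site.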